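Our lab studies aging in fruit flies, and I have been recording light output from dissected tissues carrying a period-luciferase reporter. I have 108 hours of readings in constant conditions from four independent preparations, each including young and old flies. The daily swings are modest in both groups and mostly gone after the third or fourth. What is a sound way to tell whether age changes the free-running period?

Accepted answer: Traces like these are the summed light of many cells, whose rhythms can weaken and drift apart while the baseline falls. Successive waves may therefore differ in shape, which moves their tops, bottoms, and flanks by different amounts. One way of reading period can then make old tissue significantly faster while another makes it significantly slower. Your main job is to find out whether that is happening.

1. Clean the traces by removing spikes and the opening 12 hours. Subtract a centered 24-hour running mean, apply three-hour smoothing, and use hours 24 to 96 for every estimate.

2. Assess rhythmicity on the raw traces after removing an exponential trend. Ask whether the circadian spectral peak exceeds a background proportional to 1/frequency², and report the passing fraction at each age. Barely rhythmic young tissue makes an unreliable reference.

3. Get five periods per sample. Take τ from y = A·exp(−kt)·cos(2πt/τ + φ), then the average gaps between peaks, between troughs, between ascending mean-crossings, and between descending mean-crossings. Never merge them into one period.

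4. Divide the standard deviation of each sample's five values by their mean, and plot this by age. As loose guides rather than cutoffs, a few percent suggests agreement, while 10% means a spread of over two hours.

5. Compare the age means once per estimator, with 10,000 permutations of the labels within preparations. For Bonferroni correction of five tests, require p below 0.01 for an overall level of 0.05.

6. Publish all five differences and let their pattern decide. With a shared sign, give the direction and range even if some are nonsignificant. With one effect alone, call it tentative. With opposing significant effects, write that the direction depended on the method and no consistent age effect was established.

The evidence for reversals is narrow and may not carry over to flies, and no estimator has been shown to be most accurate. Test your conclusion with an additional reporter or extended recordings.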